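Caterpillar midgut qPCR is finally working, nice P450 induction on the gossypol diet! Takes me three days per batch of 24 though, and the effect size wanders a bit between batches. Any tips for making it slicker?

Nice result! The biggest gain is probably to separate dissection from the molecular work. Freeze midguts as larvae become ready, then extract in larger runs and do the reverse transcription in one 96-well plate with one master mix. A bead mill and columns with on-column DNase should get 24 samples to RNA in a morning, with cDNA that afternoon and qPCR the next day. If cost keeps you on TRIzol, homogenates store well at minus 80. Compare a few split samples before switching methods, and switch between experiments.

The wandering most likely comes from the larvae, since midgut P450s change with age and feeding. Start them within a few hours of the same moult, use a narrow weight range, fix the exposure and dissection times, and check that they've eaten. Next I'd suspect the diet, because gossypol degrades and binds protein. Add fresh stock once the diet has cooled to a consistent temperature, protect it from light, and give controls the same solvent. Reverse transcription and plate differences come third, so use a fixed RNA input, say 500 ng, and two validated reference genes.

To tell these apart, take stored RNA from a few control and treated larvae in your strongest and weakest batches, remake the cDNA together and run one plate. If the gap disappears, it was the assay. If it stays, look at the larvae, diet or extraction. Check the control delta Cq values too, as a barely expressed baseline can swing the fold change while induced levels hardly move.

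Keep both diets in every batch and analyse delta Cq with batch as a block. Modest variation with a consistent direction is normal. For easier plating, dilute cDNA about tenfold into strips, load with a multichannel, and drop to technical duplicates if they routinely agree within about 0.3 cycles.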